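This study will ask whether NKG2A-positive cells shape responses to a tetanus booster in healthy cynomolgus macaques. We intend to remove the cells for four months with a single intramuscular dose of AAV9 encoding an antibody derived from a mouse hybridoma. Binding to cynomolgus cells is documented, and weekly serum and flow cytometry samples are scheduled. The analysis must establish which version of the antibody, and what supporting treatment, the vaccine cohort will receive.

The first candidate will retain its mouse variable domains, fused to macaque IgG1 with M428L/N434S and a C9 tag, in a cassette bearing three miR-142 target sites. Automatic grafting would not ensure tolerance, and immunosuppression would disturb the vaccine response. Such a chimera can persist unaided in SIV-infected rhesus macaques, but lasting depletion in healthy animals is untested.

Three healthy, AAV9-seronegative cynomolgus macaques will therefore receive 3 × 10^12 genome copies/kg first. For each, we will plot serum antibody, anti-drug antibodies (ADA), absolute target counts and tag-positive cells through week 13. ADA positivity alone will not count as failure.

If antibody collapses as ADA rises, we will try another clone or grafting before considering drugs. If neither antibody nor ADA appears, we will check the vector. If tag-positive cells persist beyond the first weeks, we will try a different antibody.

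If antibody reaches a plateau and targets remain absent, the vaccine cohort will receive the same chimera with no supporting treatment.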